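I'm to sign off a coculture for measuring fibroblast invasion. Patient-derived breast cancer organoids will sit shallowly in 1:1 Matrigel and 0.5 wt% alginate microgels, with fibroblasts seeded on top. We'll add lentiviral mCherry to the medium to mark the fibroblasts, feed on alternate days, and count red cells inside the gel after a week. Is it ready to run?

The plan trusts a mixed material to keep something out because its main ingredients would. But a barrier can be lost on blending, so exclusion has to be shown for the blend itself.

Here the gel is supposed to keep vector off the organoids. If it doesn't, red cancer cells will be scored as invading fibroblasts, inflating the result.

And this gel doesn't. Although pure Matrigel allows almost no transduction, the microgel mixture lets nearly 90% of these organoids become positive, probably because vector reaches them more easily. I can't count on a fibroblast layer to prevent that. I'll transduce the fibroblasts separately, passage and wash them to remove free vector, and only then seed them. Organoid-only wells given the final wash should stay dark, and I'll check that before trusting any counts.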